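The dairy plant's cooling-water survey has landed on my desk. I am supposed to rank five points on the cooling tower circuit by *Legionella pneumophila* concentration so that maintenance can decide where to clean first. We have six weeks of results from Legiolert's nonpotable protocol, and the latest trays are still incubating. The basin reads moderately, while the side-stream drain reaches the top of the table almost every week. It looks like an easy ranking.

Bacteria other than *L. pneumophila* can make a well look positive, even after pretreatment. A population settled in that drain could put it first every week, so consistency doesn't reassure me. True positives in the basin wouldn't vouch for the drain either.

I'll hold all five trays back from disposal and run species-specific PCR on randomly picked positives from each, including large and small wells and opening them at BSL-2. Ten per tray seems reasonable, where available. If all ten pass, 0.05^(1/10) puts the true fraction above roughly 74% with 95% confidence, and I can quote the most probable number with the count tested.

One failure means testing that tray's other positives and using only confirmed wells in the lookup, or declaring it unquantifiable. The lookup is nonlinear, so I can't just discount the original figure. I also have no general error rate to borrow.

I'll streak failures on BCYE, retest colonies, and identify repeat offenders by 16S sequencing. Next visit, I'll collect a liter per point for supporting plates and qPCR. The six earlier weeks stay presumptive, and my ranking will use confirmed values.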